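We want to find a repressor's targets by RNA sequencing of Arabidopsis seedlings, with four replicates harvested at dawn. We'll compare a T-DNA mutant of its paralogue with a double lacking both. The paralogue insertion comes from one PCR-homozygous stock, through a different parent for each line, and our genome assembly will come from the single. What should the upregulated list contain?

You are counting on a shared component to cancel out, having inspected it on just one side. Separately founded lines can match at a marker yet differ around it, and whatever differs gets credited to the experimental variable.

Your list should include real targets and downstream responses. But if the double alone has extra copies of genes near the paralogue, their raised expression could masquerade as a repressed cluster.

Large rearrangements can flank the same T-DNA in one line and be missing from its relative, probably because the original stock was mixed. Their frequency is unknown, and PCR and ordinary growth can both conceal them. Collect long reads from each line, assemble the loci separately, and check depth for several hundred kilobases on either side. If upregulated genes lie in a block at twice the median depth, retest them with an independent paralogue allele before calling them targets.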